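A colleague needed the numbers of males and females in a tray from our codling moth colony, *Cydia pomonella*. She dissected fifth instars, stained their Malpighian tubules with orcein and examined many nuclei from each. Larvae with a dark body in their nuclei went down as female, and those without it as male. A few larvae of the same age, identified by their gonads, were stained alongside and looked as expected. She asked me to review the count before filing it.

The species is *Cydia pomonella*, whose females keep a large, single W chromatin body even in highly polyploid nuclei. Late larvae become misleading when that body shrinks or disappears as the nuclei grow, as happens in fifth-instar *Lobesia botrana*. In that species, a negative could be either sex, and she would need younger larvae or the gonads. Codling moth does not share the difficulty, and her controls agree. She can accept the well-stained negatives as males, divide the positives by the total for the female fraction, and file the count.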